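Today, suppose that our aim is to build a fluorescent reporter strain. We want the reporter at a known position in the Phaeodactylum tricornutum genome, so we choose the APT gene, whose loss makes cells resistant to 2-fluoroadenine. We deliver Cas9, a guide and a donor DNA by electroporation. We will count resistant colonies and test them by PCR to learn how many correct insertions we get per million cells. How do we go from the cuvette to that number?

The decision I most want you to remember concerns the agar. Along with 10 micromolar 2-fluoroadenine, it should contain 5 micrograms of adenine per millilitre.

If you reason from the pathway, you will leave that out. APT salvages adenine, our desired cells have no APT, and they can build purines from scratch. You might also fear that adenine will protect unedited cells. And if you test it on the wild type, you will see that it is toxic. Yet with adenine you recover substantially more APT-disrupted cells, and the drug still does its job. Perhaps adenine softens some remaining toxicity that runs through other purine enzymes, but nobody knows. Correct insertions may be only a fraction of our survivors, so we cannot afford to lose survivors needlessly.

So, first, give the cells roughly two days without the drug. A newly edited cell still contains old APT protein, which can turn the drug into a poison.

Second, pour half-salinity L1 agar with both compounds. Third, spread the entire transformation over a range of densities, noting how many cells go on each plate. Put a small sample on plain agar to check viability.

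Fourth, on your first run, send half the cells to drug plates lacking adenine, and put guide-free cells on both kinds. Those controls should grow nothing. I ask for this because the recipe rests on little direct evidence and has not been optimised.

Fifth, wait two weeks or more, restreak, and examine both alleles. A small deletion gives resistance too, so confirm the insertion by PCR across both junctions and by sequencing.

Finally, for each medium, multiply the colony count by the fraction with a correct insertion, divide by the cells plated, and multiply by a million. Please keep adenine out of your wild-type stocks, and do not assume that it will help with another alga or another marker.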